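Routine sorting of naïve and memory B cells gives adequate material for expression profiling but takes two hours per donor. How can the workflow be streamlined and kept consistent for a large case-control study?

I'd enrich B cells magnetically before sorting, and work from frozen PBMCs in balanced batches. B cells are only about 5 to 10% of PBMCs, so most of your sort time goes on cells you discard. Negative selection takes roughly 20 to 30 minutes, handles several donors in parallel, and should bring each sort down to about 15 to 20 minutes.

Thaw six to eight donors per session, starting with 10 to 20 million PBMCs each. Stain with one titrated master mix of CD19, IgD, CD27, CD38, a CD3/CD14 dump and viability dye. Check that the enrichment kit spares the cells you want, since cocktails containing anti-CD43 can remove plasmablasts and some activated memory cells.

Collect a fixed number rather than exhausting the tube. For low-input RNA-seq, 5,000 to 10,000 cells per subset is plenty. Sort both populations simultaneously into lysis buffer, such as 350 µL of RLT Plus with reducing agent, then vortex and freeze on dry ice. Collect a little extra into medium for purity checks. These won't reveal CD27-dim memory cells in the naïve gate. Sorted naïve cells are usually fairly clean, but carryover is uncertain and may vary with disease, so reconstruct receptors from your RNA-seq reads and check that they're essentially unmutated in both groups.

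For consistency, standardise the time from draw to freezing, reserve single reagent lots, and use bead-tracked settings with a fixed gating template. Most importantly, mix cases and controls in every sort, extraction and library batch, because analysis cannot rescue a batch confounded with disease. An aliquot from one large reference donation in each session will reveal drift.

If sorter access is the bottleneck, fully magnetic naïve and memory isolation scales better, although purity varies with each donor's subset composition and can mimic differential expression. Pooled, hashtagged single-cell sequencing of total B cells costs more, but is better if you expect differences in the makeup of the memory compartment.

Before switching, compare the old and new workflows on four to six donors for yield, purity and expression, including handling genes such as FOS and JUN. Then keep the protocol fixed throughout the study.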